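Counting integrated HIV reporter DNA is meant to show how well a drug blocks integration. In dividing primary T cells, however, late counts may also reflect competition. Cells expressing viral genes probably lag, so untreated cultures lose copies, and a drug that also silences the virus looks weaker than it is.

Counting edited cells after polyethylenimine transfection has a similar weakness. Their share can fall although the edit is permanent and harmless, probably because they absorbed the most toxic reagent. Both counts end up describing whichever cells multiplied best.

Worked case.

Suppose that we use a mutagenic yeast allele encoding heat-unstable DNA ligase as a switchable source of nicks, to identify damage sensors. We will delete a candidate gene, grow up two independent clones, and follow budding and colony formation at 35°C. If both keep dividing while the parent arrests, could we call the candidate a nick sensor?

The source of stress is present, at least mildly, throughout the preparation of the test material. Wherever that is so, less stressed lineages can displace the rest. Ligase shortage here matches viral expression or reagent toxicity, and the winners might have few nicks to sense. We would mistake a missing signal for a missing sensor.

Unlike transient reagent toxicity, this burden is inherited and generates mutations, so a recovery period won't help. Apparent rescue requires a protein measurement, because even two independent clones can have regained ligase, possibly through suppressors. Immunoblot wild type, parent and both clones after three hours at 35°C, with a loading control. If ligase is restored, withhold the sensor claim. If it stays low, check that adding back the candidate restores arrest.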